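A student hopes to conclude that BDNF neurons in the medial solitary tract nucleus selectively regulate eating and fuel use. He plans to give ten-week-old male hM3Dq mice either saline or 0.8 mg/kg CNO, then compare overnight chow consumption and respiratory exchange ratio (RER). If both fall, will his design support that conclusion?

It will not. In this circuit, doses approaching 1 mg/kg also lower energy expenditure and temperature. Falling intake and RER therefore fit either selective action or general suppression. Separating these requires activation without suppression, so he must track expenditure and temperature across saline and 0.03, 0.1, 0.3 and 1 mg/kg, with receptor-negative littermates controlling for CNO itself. Since eating less lowers RER, direct control of fuel use needs further evidence. He should base his feeding claim on an effective dose sparing both measures, which is 0.03 mg/kg for these males at 22 °C.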